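A papillomavirus researcher might naturally assume that a normal signal from a short PCR target means an unbroken viral genome. But when the virus integrates into human DNA, the signal falls only if the disruption hits that target. Breaks elsewhere pass unnoticed, and integration is undercounted.

A spectroscopist may similarly trust the two familiar peaks of a calcium indicator in red cells. At room temperature, a further calcium-carrying form, probably protein-bound, is too broad to see, and uptake is underestimated. In both cases, a reading sensitive to some versions of a thing is taken for the total.

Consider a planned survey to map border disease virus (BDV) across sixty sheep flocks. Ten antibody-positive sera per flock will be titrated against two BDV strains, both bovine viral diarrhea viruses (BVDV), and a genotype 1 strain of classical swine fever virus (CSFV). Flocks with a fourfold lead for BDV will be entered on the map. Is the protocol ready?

The survey dismisses an entire group on one representative, and whatever that representative detects poorly will be filed elsewhere. The genotype 1 strain corresponds to the short target, and antibodies to CSFV-related ovine pestivirus to the distant break or invisible peak. Which strains reveal them has to be learned by testing. The sparse evidence is that such sera neutralize genotype 2 strongly, BDV modestly and genotype 1 usually less still, possibly because of variation in the E2 surface protein. Affected flocks would inflate the BDV map.

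The first round therefore needs two genotype 2 strains, such as Diepholz and Catalonia01, and the ovine virus if available. Titrate in parallel to endpoint and use each species' highest titer, without averaging genotypes. Map a flock as probable BDV only if its lead also holds over genotype 2. Where genotype 2 exceeds BDV and BVDV at least fourfold, suspect a CSFV-related virus and refer the flock to the veterinary authority.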